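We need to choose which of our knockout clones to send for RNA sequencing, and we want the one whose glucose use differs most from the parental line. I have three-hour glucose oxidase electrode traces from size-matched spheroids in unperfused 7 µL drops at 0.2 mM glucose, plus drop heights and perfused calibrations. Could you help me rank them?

Start by running tissue-free drops and enzyme-free electrodes. Your sensors measure hydrogen peroxide, which can gather in standing drops and blur differences between clones. If those controls show little interference, rank by calibrated glucose loss.

If interference is appreciable, use a glucose-plus-peroxide model. Find the clearance constant kP from peroxide alone with flow stopped. Remove background, multiply current by present over initial volume, and fit a·exp(−kP·t) + c·exp(−kt). With matched sensors and volumes, differences in k reflect tissue uptake, so rank on those. The approach remains unvalidated, so assay leftover glucose before sequencing.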